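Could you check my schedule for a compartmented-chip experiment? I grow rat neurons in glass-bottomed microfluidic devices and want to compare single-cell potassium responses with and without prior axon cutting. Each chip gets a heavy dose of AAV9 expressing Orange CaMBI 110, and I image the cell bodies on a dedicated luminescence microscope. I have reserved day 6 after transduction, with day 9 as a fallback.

Allowing extra days for a dim reporter is standard practice, but here it can cost you the cells you need. Excess Orange CaMBI 110 aggregates into fluorescent puncta, leaving neurons nearly dark in luminescence and unresponsive. That happens inside the cell, so a chip offers no protection, and you could mistake it for an effect of injury.

Move your reservation to day 4, because even day 5 may be too late. Make your fallback a second set of chips transduced later.

That date rests on limited observations, and your effective dose may differ. From day 3, take the chips to a fluorescence microscope daily and count punctate cells at high magnification. Record once the signal is diffuse and a spare chip measurably brightens with about 30 mM final potassium.

If luminescence is poor, look before postponing. Faint, uniform cells may gain from another day, whereas speckled ones mean starting again with earlier imaging or less virus. Remove punctate cells before seeing their responses, and report that fraction separately for cut and uncut chips.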